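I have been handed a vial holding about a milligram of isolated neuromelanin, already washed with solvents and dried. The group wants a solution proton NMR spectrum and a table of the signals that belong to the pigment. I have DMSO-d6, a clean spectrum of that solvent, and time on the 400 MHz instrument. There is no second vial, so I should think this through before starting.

What would justify an entry in my table? Absence from the blank is insufficient, since the blank never touched the pellet. Only around 50 µg will dissolve, so traces clinging to the solid could rival the pigment's own signals.

Above all, then, I must keep the pellet. I will stir it very slowly in 0.7 mL of DMSO-d6 for 48 hours, with no need for sonication, then centrifuge and measure the clear liquid. Such a dilute solution calls for WATERGATE water suppression and about 8,000 scans. Then I will extract that same pellet two or three more times with fresh solvent, keeping the acquisition identical.

I expect dolichol to persist at 1.6, 2.0 and 5.1 ppm. A peak at 7.2 ppm would tempt me to write "melanin", but it should wash out, along with probable protein signals at 3.7, 4.6 and 5.5 ppm.

I also need a water-suppressed diffusion spectrum, so I can flag anything moving faster than the 5.1 ppm signal. Only then will I fill in the table, noting that persistence does not prove covalent attachment.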